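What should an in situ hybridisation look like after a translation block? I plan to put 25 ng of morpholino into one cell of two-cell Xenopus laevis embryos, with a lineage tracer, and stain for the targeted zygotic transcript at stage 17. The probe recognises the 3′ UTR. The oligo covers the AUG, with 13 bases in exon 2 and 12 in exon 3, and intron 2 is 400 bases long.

The textbook expectation is equal staining on both sides, but that considers only the finished message, and your site begins life in two separate pieces. Short matches are easy to dismiss. When they lie right where a precursor must be cut, though, they can disturb its maturation, presumably by crowding out the cutting machinery.

For you, that would mean intron 2 staying in. If the faulty RNA is destroyed by nonsense-mediated decay, the injected side will be paler, and you might conclude that the protein maintains its own transcription. If it persists, your probe will stain it like normal RNA, and you might conclude that the message is untouched. Splicing could also be quite normal. There is too little evidence to give odds.

What is known is that a morpholino complementary only to mature mRNA can cause retention through a match of about 12 bases. Intended translation blockers can also cause skipping when they sit within an internal exon. To find out what yours does, inject siblings with 25 ng in each of the two cells and run RT-PCR at stage 17. Primers in exons 2 and 3 should give an extra band 400 bases larger if the intron is retained, and a primer in exon 1 will let you see skipping. Confirm that any upper band is DNase-resistant, dependent on reverse transcriptase and stronger than in control-injected embryos. Sequence it, and measure the normal band against a reference transcript before interpreting the stain.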